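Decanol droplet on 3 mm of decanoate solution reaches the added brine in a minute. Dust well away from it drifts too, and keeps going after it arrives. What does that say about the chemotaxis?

It suggests that the droplet is at least partly riding a bulk current, so its arrival alone doesn't demonstrate chemotaxis. Salt diffuses less than a millimetre in a minute, so flow must also be delivering any gradient it senses.

The likeliest cause is dense brine spreading along the bottom and drawing the surface back toward where you added it. Surface tension gradients from the salt or spreading decanol come next, followed by draughts. To separate them:

- Repeat without the droplet, adding dye to the brine. A bottom layer spreading outward while dust moves inward points to buoyancy.
- Add decanoate solution made equally dense with sucrose instead of brine. If the droplet still arrives, it doesn't need a salt signal.
- Reduce the depth to about 1 mm, which weakens buoyant flow much more than flow driven by surface tension.
- Watch the dust before adding brine, with and without a lid. Drift that stops under the lid indicates draughts or evaporation.

Decanol droplets can propel themselves up salt gradients, so you may have both effects. Film from above and compare the droplet's speed with that of dust along the same path in droplet-free runs. Consistently faster travel toward the salt is evidence for chemotaxis. If the current still dominates, release the salt gently from an agarose plug in a shallow, covered layer.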